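The flow assay I've been reading about is meant to measure how well engineered bacteria capture non-infectious particles by their envelope protein. Particles lacking that protein seem a natural blank, but can be stickier, probably through sugars on other proteins, so subtracting them understates capture. My takeaway is that removing the known route to binding needn't remove binding.

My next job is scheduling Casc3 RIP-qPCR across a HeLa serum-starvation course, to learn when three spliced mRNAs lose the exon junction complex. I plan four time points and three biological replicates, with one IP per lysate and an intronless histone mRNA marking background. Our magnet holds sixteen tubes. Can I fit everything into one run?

My blank also merely lacks the known route, with the missing intron standing in for the missing envelope protein. If Casc3 binds it anyway, targets could reach "background" while still bound. A parallel decline in both would look like no change. Competing sugar can quiet the particle blank, but here the binding may be real, so I need another baseline.

Casc3 and eIF4A3 do crosslink above control to intronless RNAs as a class, though labs' results are mixed. I'll give each lysate an input and a matched IgG IP, and compare every amplicon with itself in IgG. That makes 24 IPs, run as three complete replicates of eight. The histone mRNA becomes a test transcript, negative only if near IgG and unmoved in a separate Casc3 depletion.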